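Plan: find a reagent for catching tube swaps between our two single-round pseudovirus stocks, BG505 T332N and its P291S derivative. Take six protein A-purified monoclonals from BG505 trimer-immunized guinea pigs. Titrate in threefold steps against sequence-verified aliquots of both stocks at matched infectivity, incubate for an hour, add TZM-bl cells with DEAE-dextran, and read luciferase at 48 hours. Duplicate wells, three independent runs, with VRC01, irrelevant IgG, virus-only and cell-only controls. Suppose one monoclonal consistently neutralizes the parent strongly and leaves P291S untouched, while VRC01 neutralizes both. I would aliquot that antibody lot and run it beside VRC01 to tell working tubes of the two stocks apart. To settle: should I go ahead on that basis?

The proposed difference has a plausible structural basis. BG505 lacks glycans at positions 241 and 289, leaving an exposed patch that trimer immunization readily targets. P291S creates a glycosylation sequon at N289, which could shield that patch. The substitution might instead disturb the epitope directly, but either mechanism would serve for identifying tubes.

One concern is that the derivative only appears resistant because the preparations differ in dose or quality. Matching infectivity does not match total envelope protein, and noninfectious particles could absorb antibody. That would be expected to shift a titration curve, however, and is a poor explanation for strong neutralization disappearing across three runs while VRC01 still neutralizes both stocks. Toxicity or contaminants from protein A purification should affect both viruses on the same cells, and DEAE-dextran is common to both. Sequence verification makes it unlikely that the reference aliquots were themselves swapped.

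Incomplete occupancy of the new glycan site could leave part of the derivative sensitive, and occupancy can vary between preparations. Yet the supposed result shows no meaningful sensitive fraction, and the test will be applied to working tubes of these same stocks using the same antibody lot.

In routine use, the derivative is recognized by a lack of neutralization, which a failed assay could mimic. The virus-only signal and VRC01 establish that the tube contains infectious, neutralizable virus, while an inactive discriminating antibody would reveal itself by making both stocks look resistant. The test could miss minor cross-contamination and would not identify an unrelated resistant virus, but neither is part of distinguishing two known stocks after a possible swap.

Given the stated result, the risk of misidentifying a tube appears low, and confidence in this limited use is high. Go ahead as planned, aliquoting that lot and running it beside VRC01.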